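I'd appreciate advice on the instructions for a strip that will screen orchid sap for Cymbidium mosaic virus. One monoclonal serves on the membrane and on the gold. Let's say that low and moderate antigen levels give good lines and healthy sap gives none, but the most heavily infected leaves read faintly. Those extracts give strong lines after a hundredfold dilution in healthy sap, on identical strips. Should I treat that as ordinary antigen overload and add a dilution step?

Yes, that is the classic high-dose hook. One-antibody strips can have a separate problem, in which extra conjugate weakens the line. That occurs with lumpy skin disease virus, though labs' results with such designs are mixed. You would check for it with half, usual and double conjugate concentration at fixed volume if weak positives were too pale.

Your deciding fact is the recovery on dilution. The gold dose and sap background stay the same, and the line improves as the detector available per antigen rises. That identifies excess antigen, and it gives you no reason to reduce the gold.

Take your strongest extracts and run them neat and at 1:10, 1:100 and 1:1,000 in healthy sap, in duplicate with blanks. Confirm that 1:100 restores the line across those samples. Keep the neat strip in the procedure, since dilution can lose a light infection.

Leave the conjugate as it is, instruct users to test both neat and hundredfold-diluted sap, and count a test line on either valid strip as positive.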